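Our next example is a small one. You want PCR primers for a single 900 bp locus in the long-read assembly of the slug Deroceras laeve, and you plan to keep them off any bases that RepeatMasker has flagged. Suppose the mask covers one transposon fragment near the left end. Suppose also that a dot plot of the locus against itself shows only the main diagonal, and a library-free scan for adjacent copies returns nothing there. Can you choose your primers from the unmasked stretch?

You can, but let us recall when that mask would let you down. Across this slug's whole assembly, RepeatModeler and RepeatMasker report almost no satellites and miss most tandem sequence, meaning copies arranged head to tail. The omission comes to more than a quarter of the assembly. If you wanted a genome-wide repeat total, you would run Tandem Repeats Finder (TRF) separately, merge its hits with RepeatMasker's, and count every covered base once.

Now look at what you have in hand. You need only 900 bases, and you have already examined them directly. The library-free scan is the very search that TRF performs, and it is empty. The dot plot agrees, since a tandem array would draw lines parallel to the main diagonal, or a dense block around it. There is nothing to add to the mask at this locus, and arrays elsewhere in the genome, however abundant, do not alter that.

So keep RepeatMasker's mask as it is, avoid the transposon fragment, and design the primers with your normal checks of melting temperature and specificity.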